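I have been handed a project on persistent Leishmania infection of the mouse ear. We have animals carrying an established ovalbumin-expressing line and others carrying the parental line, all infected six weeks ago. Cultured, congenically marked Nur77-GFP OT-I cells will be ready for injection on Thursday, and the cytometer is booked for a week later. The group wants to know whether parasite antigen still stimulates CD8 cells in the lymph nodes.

I cannot rest this on GFP, which by day seven may look identical in both infections despite severalfold differences in division. That evidence comes from one Toxoplasma model, so I will check whether GFP separates our groups.

I will add CellTrace Violet just before injection, then calculate the percentage of congenic donors that have lost it completely. For each node type, my answer is the ovalbumin mean minus the parental mean, which must be reproducibly positive. Distant nodes cannot be my baseline, because they may be just as positive.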